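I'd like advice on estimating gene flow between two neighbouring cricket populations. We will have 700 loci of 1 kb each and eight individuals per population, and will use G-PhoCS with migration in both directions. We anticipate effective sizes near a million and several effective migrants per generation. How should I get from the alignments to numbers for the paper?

The choice to think about is where your uncertainty will come from. If it comes from within one analysis, it omits the effect of anything that analysis held constant. In vesicle fusion assays, replicates can agree nicely, yet exchanging the probes between the two vesicle populations changes the signal greatly, possibly through dye transfer.

For you, the constant would be the seed. Beyond about one migrant per generation, G-PhoCS can change both the size and the direction of flow from run to run, probably because the populations approach panmixia. A tight posterior could therefore exaggerate either direction.

Start at least three independent chains. For each, calculate Nm(A to B) = M(A to B) × θ(B)/4, and tabulate them separately. If either direction tops about 1, the smaller estimate is suspect too. Claim asymmetry only if the chains agree and replicated simulations of your design distinguish one-way from symmetric migration. Otherwise, say that gene flow was high and that you infer neither its precise magnitude nor its direction.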